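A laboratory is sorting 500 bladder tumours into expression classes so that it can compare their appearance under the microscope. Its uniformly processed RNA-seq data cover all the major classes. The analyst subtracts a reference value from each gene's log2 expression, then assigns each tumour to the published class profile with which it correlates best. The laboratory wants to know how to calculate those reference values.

Most analysts would try medians from a random subset. Yet each measurement is baseline plus class effect plus individual variation, so those medians shift with the draw, flipping nearly tied tumours.

Averaging within a class shrinks individual variation. Averaging the K class means equally then removes dependence on class frequencies, giving reference(g) = [mean(g,1) + … + mean(g,K)] / K for gene g.

Therefore, classify provisionally using medians, calculate this reference from all 500 tumours, subtract it from the original values and reclassify. The gain is unproven for bladder tumours, so compare calls across ten random starts.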